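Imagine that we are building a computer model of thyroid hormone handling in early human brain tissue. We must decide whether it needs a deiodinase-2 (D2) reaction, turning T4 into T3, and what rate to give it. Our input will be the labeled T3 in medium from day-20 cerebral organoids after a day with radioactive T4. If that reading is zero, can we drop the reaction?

Drop it, and every prediction may inherit the false premise that the enzyme is absent. At this age, male iPSC-derived organoids from one protocol put no detectable labeled T3 into their medium, although their sonicates generate a few pmol per milligram of protein each hour. With another protocol, you would check for the same gap.

So get your number from sonicates, all of one age, since five days can nearly triple it. Incubate them with fresh outer-ring tracer, 0.5 µM T4 and dithiothreitol, keeping the reaction linear and consumption below a fifth. Separate the products, subtract the tissue-free blank from the T3 fraction, and double it for label lost as iodide. Multiply by picomoles of T4, and divide by milligrams and hours.

Now, where does that number belong? It describes capacity at that T4 concentration, in a solution we chose, with the cells broken open. A claim about living cells needs a split batch, with matched T4 and unlabeled T3, and analysis of medium, washed intact tissue and sonicate.

If the sonicate is active, keep D2 in the model, and leave its rate in living cells as an unknown.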